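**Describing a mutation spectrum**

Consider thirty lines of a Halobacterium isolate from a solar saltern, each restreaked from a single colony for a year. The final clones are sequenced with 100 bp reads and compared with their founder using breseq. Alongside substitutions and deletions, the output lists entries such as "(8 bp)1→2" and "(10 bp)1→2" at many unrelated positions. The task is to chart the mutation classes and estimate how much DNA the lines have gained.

These entries should provisionally be counted as insertion sequence (IS) insertions. Many elements copy a short target as they insert, ending up between the two copies. Because short reads cannot bridge the element, breseq may report the repeat without naming anything inside it. A literal tally then exaggerates small indels and understates the DNA added at each site about a hundredfold.

First flag all one-to-two duplications of target length, roughly 8–11 bp in Halobacterium, setting aside changes in existing repeats. Next examine clipped reads and their mates. Flanks leading into opposite ends of an element indicate insertion, while reads holding both copies between unique flanks indicate a tandem duplication.

Amplify across representatives of each length beside the founder, allowing extension for several kilobases. Expect insertions to add about 0.5–2 kb, and sequence both ends to identify them.

Count each duplication and its junctions as one event, with DNA gained equal to element length plus one target length. Chart confirmed and inferred insertions separately, since the error rate of classification by length is unknown.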